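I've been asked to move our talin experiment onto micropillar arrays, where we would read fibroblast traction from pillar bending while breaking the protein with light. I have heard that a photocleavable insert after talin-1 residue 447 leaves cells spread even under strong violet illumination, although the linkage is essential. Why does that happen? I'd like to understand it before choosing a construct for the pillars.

A flat trace arises whenever the cell keeps its grip, whether the linkage is unnecessary or the light has failed to open enough of it. Why PhoCl and PhoCl2c fail at this site is unknown. Too few molecules might be cleaved, or the cleaved pieces might part too slowly.

AsLOV2-Zdk2 collapses many cells in tens of seconds with far weaker light, but that doesn't tell me which explanation is right, because wavelength, exposure and construct design all differ too. The known failure concerns collapse, so on pillars it gives me reason to verify release alongside force.

I can choose without knowing the cause. I'll join the talin halves through AsLOV2(V416L) and Zdk2, tagged with mCherry and YPet, and check rescue on pillars in darkness. I'll pulse at 458 nm from about 3.2 mW/cm² and look for color separation at 514 and 561 nm, avoiding 488 nm. An identically lit, light-insensitive AsLOV2 control must stay unaffected. I will accept unchanged bending as evidence of dispensability only with release confirmed and the adhesions under stress.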